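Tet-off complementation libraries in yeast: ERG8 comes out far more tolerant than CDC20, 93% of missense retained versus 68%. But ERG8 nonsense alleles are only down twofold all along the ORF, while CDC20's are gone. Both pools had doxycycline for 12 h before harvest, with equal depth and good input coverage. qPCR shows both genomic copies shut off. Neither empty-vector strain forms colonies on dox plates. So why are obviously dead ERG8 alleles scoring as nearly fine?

Most likely you are seeing phenotypic lag. Doxycycline stops transcription, but the existing protein still has to disappear. Cdc20 is degraded every cell cycle, so cells with a null allele arrest almost immediately. Erg8 is a metabolic enzyme that is probably stable and present in excess, so cells keep dividing until it is diluted out. Twelve hours allows only about six to eight doublings, and a twofold drop means the nulls lost just one. Your qPCR measures RNA and the plates measure growth over days, so neither would reveal this.

The possibilities, likeliest first, are:

1. Erg8 protein outlasts the selection. Pre-deplete in doxycycline for about 12 to 18 hours, take a reference sample, then sample after another 5 and 10 doublings. Keep a pre-dox sample too.
2. The ERG8 pool had too few doublings, because it grew slowly or saturated. Check your starting and harvest ODs, and dilute to stay below about OD 0.8, carrying at least 500 cells per variant.
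3. Residual expression supports slow growth in liquid. This is less likely given the plates, but would call for tighter shutoff. Use fresh doxycycline, typically 10 µg/mL, at every dilution.

The quickest test is to grow both empty-vector strains and their wild-type-complemented controls in your screening medium with doxycycline for 36 hours, diluting as needed. With lag, the ERG8 empty-vector strain will grow almost normally and then stall, whereas a leak gives sustained slow growth. If it stalls early, suspect how the pool was grown. Use the time at which it stalls to set your pre-depletion. If it never stops, add a degron to the genomic copy or switch to plasmid shuffling.

For now, don't conclude that ERG8 is more tolerant, because with stops only twofold down, many dead missense alleles will pass as retained. After the rerun, scale each gene from its nonsense median (0) to its synonymous median (1), and compare them only once those distributions separate cleanly.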